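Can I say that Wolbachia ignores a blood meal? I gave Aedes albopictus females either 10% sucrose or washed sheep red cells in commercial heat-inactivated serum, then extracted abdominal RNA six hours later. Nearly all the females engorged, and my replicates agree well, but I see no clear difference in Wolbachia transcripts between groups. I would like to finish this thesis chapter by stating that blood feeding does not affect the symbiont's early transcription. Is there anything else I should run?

Yes, you need a matched meal with unheated serum. Complement and other blood components can stay active in the midgut for hours, and heating disables some of them. This can shift hundreds of host genes and erase a rise in Wolbachia transcripts. Good feeding and tight replicates cannot reveal a response to something missing from the meal. For now, write "no detectable change after a meal containing heat-inactivated serum."

To answer the broader question, proceed as follows.

1. Confirm by PCR that your colony carries Wolbachia.
2. Obtain serum or plasma that has never been heated, and split each donor's supply. Heat half at 56°C for 30 minutes, and keep the rest fresh or promptly frozen.
3. Mix each portion 1:1 with the same washed red cells. Record any anticoagulant, since EDTA inhibits complement, and check activity with a hemolysis assay.
4. Feed sucrose and both blood meals in parallel. Begin with at least four pools of five abdomens per group, letting pilot variance set the final number. Sample at six hours and preferably later too.
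5. Deplete ribosomal RNA for sequencing, because poly(A) selection loses bacterial messages. Bacterial reads may be only about one in a thousand. Divide Wolbachia reads by host-mapped reads and multiply by one million.
6. Estimate three contrasts with confidence intervals. Unheated versus sucrose best approximates natural feeding, unheated versus heated isolates heating, and heated versus sucrose describes the processed meal.
7. Verify by RT-qPCR using 2^−ΔCt, where ΔCt is the groEL Ct minus that of a stable host reference such as RP49. Add DNA qPCR to separate bacterial numbers from transcription.

The evidence for this masking is narrow, and complement has not been shown to be the cause. Your own unheated versus heated contrast will tell you how much it matters in your colony.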